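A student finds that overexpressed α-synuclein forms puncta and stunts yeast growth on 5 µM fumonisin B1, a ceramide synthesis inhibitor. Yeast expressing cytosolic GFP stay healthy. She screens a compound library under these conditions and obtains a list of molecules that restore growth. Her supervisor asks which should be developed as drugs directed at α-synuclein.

**What would ranking by rescue alone get wrong?**
It could favor compounds that relieve general membrane protein mishandling. Fumonisin can make even plasma membrane-anchored GFP punctate and toxic while sparing cytosolic GFP.

**What should she add?**
She needs GFP ending in Ste18's last nine residues, expressed comparably and verified as harmless and membrane-localized without inhibitor.

**Which compounds should advance?**
For both constructs, she should divide growth with fumonisin by growth without, with and without each compound. Rescue of both suggests a general effect. Only preferential rescue of α-synuclein makes a compound a candidate.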